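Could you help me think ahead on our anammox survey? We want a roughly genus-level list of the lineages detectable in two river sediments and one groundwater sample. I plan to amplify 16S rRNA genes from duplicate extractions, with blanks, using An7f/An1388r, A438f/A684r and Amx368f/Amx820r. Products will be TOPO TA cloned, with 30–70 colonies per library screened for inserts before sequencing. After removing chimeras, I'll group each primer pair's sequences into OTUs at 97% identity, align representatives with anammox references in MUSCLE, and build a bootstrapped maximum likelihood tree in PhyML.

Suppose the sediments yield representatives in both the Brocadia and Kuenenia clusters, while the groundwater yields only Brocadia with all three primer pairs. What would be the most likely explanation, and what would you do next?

I'm asking what could remove Kuenenia from the groundwater or add it to the sediments. Extraction reagents can introduce DNA, but the blanks cover that, and anammox bacteria are unusual kit contaminants. Lysis and silica binding should treat these related genera similarly, while humic inhibitors would mainly hamper the sediments. Primers do select among templates, but all three pairs would have to miss groundwater Kuenenia, despite its recovery from sediment.

Could the 97% grouping merge the genera? They would need to differ by less than about 3%, whereas Brocadia and Kuenenia typically differ by roughly 5 to 10%. The shortest amplicon gives weaker resolution, but the longer ones provide a check. Merging species is plausible, yet it would leave a genus list intact.

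TOPO ligation and growth in E. coli have little reason to favor either genus, so the real cloning limit is depth. Thirty anammox clones would miss a 10% lineage about 4% of the time, but a 1% lineage about three times in four. Combining libraries improves that, although off-target inserts reduce the useful count.

The likeliest explanation is a real habitat difference, with Brocadia dominating the groundwater and the sediments supporting both genera, perhaps because their chemical gradients offer more niches. I would confirm that the placements have good bootstrap support and recur in both extractions, then report Kuenenia as undetected in this groundwater sample. If its absence matters, I would follow with deeper amplicon sequencing or Kuenenia-specific qPCR.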